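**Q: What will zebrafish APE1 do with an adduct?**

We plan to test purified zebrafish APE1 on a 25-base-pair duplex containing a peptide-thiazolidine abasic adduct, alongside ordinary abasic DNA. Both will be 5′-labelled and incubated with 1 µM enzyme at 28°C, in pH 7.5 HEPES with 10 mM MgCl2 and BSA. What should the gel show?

**Best answer:** You're giving altered material the unaltered material's protocol. Alterations can shift the best conditions, making a usable sample look poor. Fixed nuclei, for instance, give better promoter signal in DNA-tagging assays when run hotter than suits unfixed ones.

Your adduct is the altered sample, so I suspect that it will stay mostly uncut and look misleadingly resistant.

Human APE1 barely cuts it in your buffer, even at micromolar levels. At pH 6.8 with 0.1 mM MgCl2, about 20 nM saturates a slow incision. The reason is unknown, and the fish enzyme may differ. Titrate yours in both buffers for at least 40 minutes, with enzyme-free controls. Then use a 3′ label, which should reveal a slower, peptide-bearing fragment if the adduct is cut directly.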